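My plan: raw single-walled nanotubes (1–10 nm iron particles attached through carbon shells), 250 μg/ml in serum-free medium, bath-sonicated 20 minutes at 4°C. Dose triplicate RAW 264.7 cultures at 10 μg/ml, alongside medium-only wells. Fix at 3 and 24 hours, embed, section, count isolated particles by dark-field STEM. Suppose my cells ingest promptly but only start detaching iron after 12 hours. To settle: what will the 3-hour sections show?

The obvious reading is that at 3 hours the cells will contain nanotubes with their iron still attached. Uptake has begun, but detachment is nine hours away, so isolated particles should be near the medium-only background.

Sonication could undo this if it knocked iron loose beforehand. The cells would then ingest particles that were already free, and medium-only wells would not reveal their origin. For that to change the picture, the bath would have to break an appreciable share of the carbon attachments. Twenty minutes in a cold bath is a fairly mild dispersion step, which mainly loosens agglomerates. Cavitation can pull hard along a micrometre-long tube, but a particle of 1–10 nm offers very little surface for drag, and these are held by carbon shells. Cold, near-neutral medium will not attack those shells either. Removing such iron usually takes oxidation and strong acid. A few loosely held particles may come along, but the same suspension supplies both time points, so they would not mimic a marked late shift from attached to free iron.

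The obvious reading holds. The 3-hour sections should show nanotube bundles, mostly within vesicles, studded with bright iron particles, and few or no isolated particles elsewhere in the cell. A clear rise in isolated particles should appear only in the 24-hour sections.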